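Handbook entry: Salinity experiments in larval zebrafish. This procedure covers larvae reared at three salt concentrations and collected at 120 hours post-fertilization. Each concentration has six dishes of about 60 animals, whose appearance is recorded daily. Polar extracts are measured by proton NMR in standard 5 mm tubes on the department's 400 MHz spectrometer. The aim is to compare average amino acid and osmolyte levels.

1. Confirm the instrument. On sensitive LC-MS, one larva can match the coverage of ten, so pooling may only blur phenotypes, although labs report mixed results. Conventional NMR needs far more material, so pool as usual.
2. Combine an equal number of larvae from each dish into one tube per dish. This preserves six replicates for comparing averages.
3. Measure a spare pool first to check that the required peaks stand clear of the noise.
4. Extract every pool identically so that intensities remain comparable.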